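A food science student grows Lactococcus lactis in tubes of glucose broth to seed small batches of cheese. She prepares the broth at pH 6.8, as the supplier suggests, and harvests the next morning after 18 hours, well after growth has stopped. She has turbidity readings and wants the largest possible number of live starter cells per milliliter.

**Why might the recommended pH fall short?**

It suits early growth, but accumulating lactic acid later stops division and can kill cells. A higher start leaves more room for acidification.

**What should she compare?**

She should inoculate broths equally at pH 6.8, 7.5, 8.5 and 9.0 on three days. Haemophilus influenzae benefits from starting at 9.0, but her organism needs its own test.

**How should she pick the winner?**

She should plate at 18 hours and keep the highest CFU/ml, calculated as colonies × dilution factor ÷ ml plated. Turbidity also counts dead cells.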